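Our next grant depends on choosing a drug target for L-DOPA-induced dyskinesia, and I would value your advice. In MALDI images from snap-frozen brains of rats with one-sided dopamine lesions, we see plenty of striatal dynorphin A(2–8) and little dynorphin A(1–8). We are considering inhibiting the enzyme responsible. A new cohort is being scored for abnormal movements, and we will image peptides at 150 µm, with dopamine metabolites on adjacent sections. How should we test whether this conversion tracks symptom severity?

First establish that the conversion happens in living rats. Peptidases generate that same fragment after death, acting until the brain freezes and probably again during thaw-mounting. Even a one-minute snap-freeze can deplete parents and inflate fragments severalfold, so you could be targeting a preparation artifact. Heat-stabilize the new brains before freezing them.

1. Have a conductive heat stabilizer at 95 °C before decapitating.
2. Put the whole, unfrozen brain into its holder.
3. Evacuate the holder for good contact, select the structure-preserving fresh-tissue program, and start heating within one minute of decapitation. Match this delay across animals.
4. Allow the full time the instrument sets for that thickness, so the center is treated.
5. Freeze the brain and hold it at −80 °C.

Some drying, small voids and slight dorsoventral flattening are normal and should not compromise 150 µm images. Check the morphology beforehand if you add delicate histology.

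Before committing the cohort, prepare spare brains both ways. The expected gains rest on limited evidence, and colder freezing may perform differently, so include your own freezing routine. For each region, calculate dynorphin A(2–8) intensity divided by dynorphin A(1–8) intensity. Successful stabilization raises the parent and lowers the fragment. If both rise, you may simply have gained sensitivity.

Normalize peptides by root mean square. For derivatized transmitters in heated sections, that leaves ion suppression artifacts, so spray on deuterated standards with matching derivatization chemistry and normalize to them. Dopamine itself may change little, but unheated tissue probably exaggerates its turnover.

Finally, relate each stabilized rat's striatal ratio to its movement score, using the unlesioned side as a reference. A persisting association would justify testing the enzyme. Without a stabilizer, you can still map abundant peptides, but report the ratios, do not treat missing signal as absence, and do not choose a target from those fragments alone.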